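When a structure is recognised by its outline, everything else with that outline is recorded under its name. In bird tissues, the parasite Leucocytozoon has a giant, encapsulated stage, but a blood vessel stuffed with its small stages looks much the same. Giant stages are overcounted unless the pathologist examines the boundary for a vessel's muscle and cellular lining.

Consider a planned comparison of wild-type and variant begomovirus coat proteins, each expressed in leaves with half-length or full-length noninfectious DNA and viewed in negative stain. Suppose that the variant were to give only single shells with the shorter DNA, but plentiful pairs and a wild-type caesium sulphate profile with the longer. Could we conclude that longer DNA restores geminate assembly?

Here too, one large structure has to be distinguished from smaller ones in company. The geminate capsid, made of two fused shells, corresponds to the giant stage. The packed vessel corresponds to a double, two distinct isometric shells, although these have no enclosing wall to stain and are probably held by shared DNA. Full-length DNA can give abundant, normally banding doubles with a protein that cannot build the geminate interface. The apparent rescue might therefore involve no geminates at all.

The boundary to examine is the one between the lobes. Count only pairs with a straight, full-width dividing line as geminate, and class those with two rounded edges as doubles. Score blind against identically handled wild type at each DNA length. Claim rescue only if true geminates appear in the variant. If they appear in wild type alone, the interface remains defective.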